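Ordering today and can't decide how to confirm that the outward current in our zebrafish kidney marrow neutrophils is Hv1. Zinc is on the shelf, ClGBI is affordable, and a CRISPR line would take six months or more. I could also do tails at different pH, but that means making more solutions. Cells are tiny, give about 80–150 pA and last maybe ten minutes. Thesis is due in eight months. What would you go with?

I'd do the tails at different pH and finish with the zinc you already have. Reversal that follows the pH gradient demonstrates proton selectivity, which neither blocker can, and it only costs an afternoon of making solutions.

Use one pipette solution at pH 6.0 and baths at 6.5 and 7.0, with about 100 mM MES or HEPES as appropriate and NMDG methanesulfonate as the salt. Expect reversal near −29 and −58 mV, with activation shifting about 20 mV negative in the more alkaline bath. Order the buffers and salts today if you lack them.

To fit ten minutes, allow two or three for dialysis, measure reversal in both baths, then apply 100 µM zinc at pH 7.0 without EGTA and wash out if the cell survives. Zebrafish Hv1 is less zinc sensitive than the mammalian channel, so have 1 mM ready. If stepped tails take too long, use a fast ramp after an activating pulse and subtract the same ramp without the pulse. Five or six good cells should do. If your tails prove too small to separate from leak, which pulls reversal toward zero, rely on a reversible pH shift in activation plus zinc block, though that is less direct evidence.

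I'd skip ClGBI, since its off-target effects mean it adds little, and the stable line leaves too little margin for your thesis. If you need genetic evidence, F0 hvcn1 crispants are quicker, though mosaic and still needing time to grow. Otherwise, “a voltage-gated proton current consistent with Hv1” is entirely defensible.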